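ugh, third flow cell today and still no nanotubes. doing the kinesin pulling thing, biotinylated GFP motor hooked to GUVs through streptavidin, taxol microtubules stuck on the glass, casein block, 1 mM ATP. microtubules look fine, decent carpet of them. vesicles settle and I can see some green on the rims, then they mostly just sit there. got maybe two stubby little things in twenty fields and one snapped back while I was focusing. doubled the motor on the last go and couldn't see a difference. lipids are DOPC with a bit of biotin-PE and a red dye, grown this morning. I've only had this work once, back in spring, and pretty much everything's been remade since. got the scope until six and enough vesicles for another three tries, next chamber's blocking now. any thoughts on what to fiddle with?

My bet is the vesicles are too tense, given the stubs, the snapback and no gain from extra motor. Remade solutions could easily have shifted the osmolarity.

1. Make the outside 10 to 20 mOsm above the growth solution with glucose, measuring both if you can. Otherwise, add 20 mM. Wait ten minutes and look for flickering rims, adding more if they stay taut.
2. If floppy vesicles still sit there, test gliding with motor on the glass and microtubules added afterward. No movement means trying fresh ATP with magnesium and another motor aliquot.
3. If gliding works, suspect coupling. Use fresh streptavidin and wash out the excess before adding vesicles, since free streptavidin can cap their biotin.

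Start deflating an aliquot now while the chamber blocks.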